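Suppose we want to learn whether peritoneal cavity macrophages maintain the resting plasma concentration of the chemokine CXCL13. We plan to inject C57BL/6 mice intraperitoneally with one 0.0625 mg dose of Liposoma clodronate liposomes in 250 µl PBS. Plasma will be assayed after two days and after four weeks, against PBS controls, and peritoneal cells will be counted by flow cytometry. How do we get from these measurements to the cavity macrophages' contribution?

Most people would confirm an empty lavage, subtract the treated concentration from the control concentration, and call the difference the cavity's contribution. To see what that assumes, write the difference approximately as

D = C + L + R,

where C comes from losing cavity macrophages, L from losing liver macrophages, and R from remaining changes, including omental effects and interactions. D equals C only if the other terms sum to zero. Yet this regimen removes most Kupffer cells within 24 hours, so L cannot be assumed away, and lavage contains no information about it. The procedure follows from this gap.

First, find which terms are in play. Dose three or four mice, give an equal number PBS, and enumerate total and TIM4-positive macrophages in cavity, liver and omentum one day later. This identifies the depleted populations without apportioning D among them.

Second, ask whether those terms vanish with time. A total is the sum of TIM4-positive and TIM4-negative cells, so it can recover while its composition changes. The liver refills with TIM4-negative Kupffer cells, and the omental TIM4-positive fraction is down at roughly two weeks. The four-week samples therefore need TIM4 staining and a Kupffer gate covering both subsets.

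Third, since one equation cannot determine three unknowns, seek a manipulation that changes C separately. A reasonable attempt is to inject 100,000–200,000 purified congenic cavity macrophages intraperitoneally on day eight, when they will engraft, and compare plasma with that of depleted mice given vehicle.

Fourth, locate the donors. In depleted recipients they enter the omentum within eight days, so the transfer may alter R along with C and need not isolate the term we want.

We will accordingly present D as the effect of depleting several tissues, and run the tracked transfer before proposing a cavity contribution.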